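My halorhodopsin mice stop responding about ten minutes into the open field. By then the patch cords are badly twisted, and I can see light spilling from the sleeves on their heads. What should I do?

Add a fiber-optic rotary joint and replace the sleeves. Most likely, the twisting is pulling the ferrules apart, so light escapes at the connection instead of reaching the brain. Wound cords also restrict movement and can loosen implants, so pause testing until this is fixed.

- Mount a low-friction joint above the arena's center, using a splitting version for bilateral implants. Leave just enough slack to reach the corners. If you already have one, check that a gentle twist of the cord turns it.
- Clean the ferrule faces with alcohol, remove stray cement and use fresh ceramic split sleeves. Look through the slit to confirm that the faces touch. In future surgeries, leave 3 to 4 mm of ferrule exposed for grip.
- Measure output through a spare implant while bending the cord and rotating the joint. Aim for your intended power, typically 5 to 10 mW per side, varying by no more than about 10%. Replace cords that flicker.
- Once the connection is sound, cover it with black heat-shrink tubing, since stray light is a visual cue.

Check each headcap, and take any mouse with a loose one off the study for veterinary assessment. Habituate the rest to the tether for ten minutes on two or three days outside the test arena. Then run two mice for a full session, measuring power before and afterwards. A pen mark across the sleeve and ferrule makes slippage easy to spot.

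If the effect still fades with stable light, suspect the opsin, because prolonged halorhodopsin activation reduces photocurrent and loads cells with chloride. Try epochs of one to three minutes with equal recovery periods and ramped offsets. For longer silencing, consider stGtACR2 at cell bodies or hM4Di. If the mice simply stop moving and tethered controls do too, that is probably habituation, so shorten the session.

Your early data may still be usable, provided you apply one cutoff, before twisting begins, to both groups.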